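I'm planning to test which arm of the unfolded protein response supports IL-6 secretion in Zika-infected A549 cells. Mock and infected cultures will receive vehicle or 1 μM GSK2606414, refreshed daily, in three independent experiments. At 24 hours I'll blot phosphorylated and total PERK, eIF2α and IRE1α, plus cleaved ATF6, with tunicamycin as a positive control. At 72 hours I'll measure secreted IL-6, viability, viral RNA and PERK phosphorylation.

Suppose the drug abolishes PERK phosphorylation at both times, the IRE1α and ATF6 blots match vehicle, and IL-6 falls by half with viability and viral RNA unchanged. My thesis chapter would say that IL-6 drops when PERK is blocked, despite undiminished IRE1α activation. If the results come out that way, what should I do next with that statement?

With viability and viral RNA unchanged, a halving of IL-6 would be hard to blame on dying cells or a weaker infection. Losing PERK phosphorylation at both times would also show that daily dosing kept the drug working. Provided infection raises IRE1α phosphorylation above mock, and tunicamycin shows that the blot can register a change, your comparison with vehicle is meaningful too.

But when is IRE1α undiminished? You measure it at 24 hours and collect IL-6 at 72, yet your sentence reads as though both describe the same cells at the same moment. Only PERK is checked again. The arms of this response change over time and influence one another, and two more days without PERK signaling will alter both the protein load entering the ER and the transcription that depends on ATF4. IRE1α activity could rise or fall in that interval. If refreshing the drug means replacing the medium, all the IL-6 you collect will have been secreted well after the blot.

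Suppose IRE1α activity fell on the second day. Spliced XBP1 can promote IL-6 transcription, so that decline could account for your result while leaving every planned measurement exactly as you describe. Your chapter would then steer readers away from the very arm that carried the effect. I can't say that this is likely, but the word "despite" depends on excluding it. Attribution to PERK also needs some restraint, because GSK2606414 at 1 μM inhibits RIPK1, which can affect cytokine production.

I would hold the statement until you have followed IRE1α through the secretion period. Collect matched samples at 48 and 72 hours for its phosphorylation and for XBP1 splicing, using the RNA you already extract where it comes from cells. Meanwhile, name the drug in the claim, writing that GSK2606414 halved IL-6 at 72 hours without changing IRE1α phosphorylation at 24. If the later samples also match vehicle, you can reasonably say that the drug lowers IL-6 despite sustained IRE1α activation.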